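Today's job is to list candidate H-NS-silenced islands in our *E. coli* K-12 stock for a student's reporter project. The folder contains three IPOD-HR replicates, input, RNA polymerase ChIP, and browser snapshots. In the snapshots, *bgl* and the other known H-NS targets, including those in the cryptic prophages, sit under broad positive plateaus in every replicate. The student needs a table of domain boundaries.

I will use conventional enrichment calling. The time to worry is when a silencer's complexes are depleted from the interphase, or when their sign is unknown. In *Vibrio cholerae*, for example, AT-rich islands overlapping H-NS often score negative, and the positive domains are a GC-richer, more metabolic set. There I would call both signs and verify the troughs before polymerase subtraction. Here the known targets are positive in these very samples, so the ordinary caller is looking in the right direction.

I will smooth the robust z-scores at 256 bp and 512 bp and set the threshold at the 90th percentile of the finer track. Stretches of at least 1,024 bp whose median on the coarser track clears it become seeds. Each extends while its median holds above threshold, ending at any zero crossing.

After checking replicate agreement, unique input coverage, and low polymerase occupancy, I will annotate AT content, mobile elements, and known H-NS sites. The student can then have the table, with unfamiliar domains marked as candidates.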